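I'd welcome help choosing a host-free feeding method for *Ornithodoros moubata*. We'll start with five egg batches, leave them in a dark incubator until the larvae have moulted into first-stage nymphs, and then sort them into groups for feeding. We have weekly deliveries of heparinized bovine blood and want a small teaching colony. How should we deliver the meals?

Whenever one system must support a whole life cycle, I check its smallest user, because a barrier that adults pierce can keep hatchlings from eating. In *O. tholozani*, larvae feed poorly through membranes, probably because they're too small, and so they are immersed in blood overnight instead.

That difficulty requires a larva that needs a meal. Yours moult on reserves from the egg, which is why you can simply leave them until they're nymphs. There is no larval feed to fail, and the nymphs and adults of this species feed well through membranes.

Use an ordinary stretched Parafilm feeder with blood at 37°C, group the ticks by stage, and allow about an hour.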